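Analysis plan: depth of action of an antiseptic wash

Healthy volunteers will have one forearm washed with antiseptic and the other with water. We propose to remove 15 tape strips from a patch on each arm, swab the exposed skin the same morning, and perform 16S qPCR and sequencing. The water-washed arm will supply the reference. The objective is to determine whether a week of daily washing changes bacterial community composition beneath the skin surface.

The comparison requires measurable bacterial DNA in the reference arm, so sampling depth will be fixed only after a pilot. Stripping discards the outer layers, and on healthy upper buttock skin about 15 strips can leave swabs negative by qPCR. Support for that number is limited, other laboratories' results vary, and the forearm may behave differently. If it happened here, both arms could show the same background profile and falsely suggest that the wash had no effect.

Three to five untreated volunteers will each provide forearm patches stripped 0, 5, 10, 15 and 30 times. Each patch will be swabbed once and assayed together with swab, tape and extraction blanks. We will provisionally adopt the deepest level that consistently exceeds those controls, and sample it alongside a separate intact patch on both arms.

Comparisons will be paired within participants. If only the treated arm is at background, we will report reduced recoverable DNA without estimating composition. If the reference arm is at background, we will classify that pair as uninformative about composition.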